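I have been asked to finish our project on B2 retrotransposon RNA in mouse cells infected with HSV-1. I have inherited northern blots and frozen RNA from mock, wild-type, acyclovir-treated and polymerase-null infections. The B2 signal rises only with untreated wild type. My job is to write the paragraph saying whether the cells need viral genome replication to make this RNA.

The drug and the deletion feel like independent evidence, but both leave fewer templates and so much less viral RNA. If B2 responds to the amount of viral expression, I would get these same blots.

I need a virus that fails to replicate yet still transcribes heavily. An existing ICP4 mutant fits, because it overproduces immediate-early transcripts. I will repeat the four conditions with it alongside, measuring B2 and viral genomes in each.

For sequencing, I will add spike-ins to equal amounts of total RNA before ribosomal depletion and check that rRNA is steady. Viral abundance is viral reads divided by spike-in reads, times one million. Library size would mislead me because host shutoff varies among viruses.

If the mutant induces B2 by two assays while genome qPCR stays flat, I can write that replication is not strictly required. Whether RNA amount is the trigger would remain a hypothesis. If it fails, dependence is plausible, but stays confounded unless some nonreplicating infection reaches the viral RNA level of an inducing one.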